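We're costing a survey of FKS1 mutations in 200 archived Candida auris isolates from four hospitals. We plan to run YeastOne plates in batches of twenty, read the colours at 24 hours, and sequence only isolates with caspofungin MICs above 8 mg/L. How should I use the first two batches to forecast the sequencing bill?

Your forecast would count a metabolic reaction as evidence of unchecked growth. Inhibited cells can sustain such reactions, so a screen built on one collects false positives. Here, wild-type isolates can turn the caspofungin row wholly pink, just as mutants do. Scaling up that count would commit money to sequencing isolates that the drug inhibits.

Change the selection rule before extrapolating. Whenever a caspofungin row is all pink, ignore the dye, inspect it with a magnifying mirror, and record the lowest concentration showing about 50% less growth than the drug-free control. Choose sequencing candidates from the anidulafungin and micafungin rows, read by colour, suspecting a mutation when either MIC exceeds 0.25 mg/L. That cutoff is provisional and will catch an occasional wild type. Draw your first forty isolates at random across the hospitals, multiply the number flagged by five, and allow a generous margin for sampling error.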